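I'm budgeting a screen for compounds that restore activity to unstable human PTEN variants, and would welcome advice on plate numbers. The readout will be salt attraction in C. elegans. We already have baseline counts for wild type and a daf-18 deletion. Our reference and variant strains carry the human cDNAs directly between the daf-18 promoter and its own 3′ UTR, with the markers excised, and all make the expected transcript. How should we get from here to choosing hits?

Your plate numbers depend on the gap between reference PTEN and the null, and these strains may have none. In that arrangement, even normal, transcribed PTEN can leave worms behaving like deletion mutants. A compound that fully repaired a variant could then go unnoticed at any sample size.

1. Remake the reference as native promoter, GFP::T2A, in-frame PTEN with a stop codon, and unc-54 3′ UTR. Keep the downstream neomycin resistance and pharyngeal GFP cassette this time. One copy rescues in this form. The reason is unsettled, so do not trim the design.

2. Generate a null with the same guide and homology arms, leaving out PTEN.

3. Assay both beside wild type. Let a 50 mM NaCl plug form a gradient overnight, then give 100–200 adults per plate 40 minutes. The index is (salt count − control count)/(salt count + control count).

4. Size the screen from that gap and the scatter among plates, remembering that rescue may be partial.

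5. Move your variants into the identical construct, and include inactive G129E, which should resemble the null, before buying compounds.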